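SHAPE-directed folding can miss functional long-range RNA pairings

When searching a long RNA for distant pairing partners, it is unsafe to treat the SHAPE-directed fold and its suboptimal structures as a complete candidate list. In refolded, protein-free plant viral RNA, that fold finds some functional long-range pairings but omits others, and neither suboptimal sampling nor small parameter changes recovers the missing ones. Rejecting a candidate for high reactivity is also unsafe: functional pairings can have a highly reactive strand, or a strand that the model assigns to another partner.

Fold the sequence twice, with and without SHAPE restraints, keeping other settings identical and pairing distance unlimited. Workable starting values for the restraints are a slope of 2.6 and an intercept of −0.8 kcal/mol. Pool the long-range helices from the two optimal structures. The second fold is cheap, but expect only partial recovery. Its benefit rests on a single known pairing, and its rate of false leads is unknown. Keep the SHAPE-directed candidates, because that fold finds functional helices that thermodynamics alone misses.

Test candidates with disruptive and compensatory mutations. Retest weak effects under competition, which can expose defects that barely show when a mutant is assayed alone.

The omissions arise in part because some functional pairings are largely unformed in the refolded sample, so the restraints favor models without them. SHAPE reports flexibility averaged over a population and does not identify partners, so rare conformations contribute little. Whether the absence reflects refolding, missing proteins or transient pairing is unknown, and pooling candidates does not depend on the answer.

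For your own RNA, check whether any known or covarying long-range pairings are missing from both folds. If so, first try releasing any forced terminal structures and using a pseudoknot-aware or direct complementarity search, since forced ends and pseudoknot exclusion may block pairings in both folds.

This behavior is established for pairings spanning at least 1 kb in the tomato bushy stunt virus genome, heat-denatured, refolded, probed with 1M7 and modeled in RNAstructure with constrained ends. Other RNAs, protein-bound RNA and probing in cells are untested, so treat omissions there as possible without assuming that they occur. Reactivity may still help you decide which candidates to test first.

By default, draw candidates from both folds, keep those with reactive strands or alternative partners on the list, and let compensatory mutation decide.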